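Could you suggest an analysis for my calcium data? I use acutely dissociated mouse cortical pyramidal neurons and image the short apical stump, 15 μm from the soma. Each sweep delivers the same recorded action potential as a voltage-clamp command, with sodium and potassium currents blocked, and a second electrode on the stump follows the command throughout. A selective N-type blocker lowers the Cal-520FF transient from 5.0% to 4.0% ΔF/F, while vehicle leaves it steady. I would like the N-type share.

These transients arise when depolarization opens calcium channels, so their size depends on both the available channels and the voltage waveform. When a dendrite fires freely, a blocker can alter both. In mouse layer-5 proximal apical dendrites, T-type blockers can shrink the spike, while N-type block can widen it by removing BK potassium channel activation. Those effects vary among labs and preparations, so unclamped experiments need their own local voltage check.

Your amplifier imposes the waveform, and your second electrode confirms it at the imaging site. Ordinary subtraction is therefore appropriate.

1. Subtract background, correct bleaching, and average the sweeps for each condition.
2. Measure ΔF/F over the same interval before and after the drug.
3. Calculate 1 − drug/control for each cell. Your values give 1 − 4.0/5.0 = 0.20.
4. Report the mean and confidence interval across cells, alongside the vehicle result.

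You can conclude that N-type channels supply about 20% of the calcium signal evoked by this waveform at this site. You need no additional voltage imaging or BK experiment.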